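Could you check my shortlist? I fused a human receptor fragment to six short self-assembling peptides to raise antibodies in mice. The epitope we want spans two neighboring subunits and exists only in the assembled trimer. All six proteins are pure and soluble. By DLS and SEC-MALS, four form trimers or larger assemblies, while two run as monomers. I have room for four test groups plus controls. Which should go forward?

Most people would take the four that assemble, and here that is right. Sizing can mislead when the goal is simply a stronger response to epitopes present on a monomer, because a peptide fusion can look monomeric by both methods and still be much more immunogenic than unfused antigen. Your epitope exists only in the trimer, so assembly is a proper requirement. Set the two monomers aside, confirm that the other four present the native epitope, and immunize with those alongside your controls, matching dose and adjuvant.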